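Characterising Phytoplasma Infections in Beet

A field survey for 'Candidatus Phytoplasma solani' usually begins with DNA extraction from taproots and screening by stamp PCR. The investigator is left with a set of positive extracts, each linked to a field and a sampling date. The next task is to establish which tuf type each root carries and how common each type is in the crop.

Begin with Tuf1f/Tuf1r and then fTufAy/rTufAy, but be prepared for nearly half of the infected roots to give no usable 940 bp band. Before repeating or re-extracting weak and negative samples, amplify their original extracts with fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1. This can bring coverage close to complete. Evidence across regions is limited, so record how many samples each system types.

Digest every product with HpaII at 37°C and, separately, TaiI at 65°C, because HpaII alone lets tuf-d pass as tuf-b. Read the patterns against references amplified with the same primers.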